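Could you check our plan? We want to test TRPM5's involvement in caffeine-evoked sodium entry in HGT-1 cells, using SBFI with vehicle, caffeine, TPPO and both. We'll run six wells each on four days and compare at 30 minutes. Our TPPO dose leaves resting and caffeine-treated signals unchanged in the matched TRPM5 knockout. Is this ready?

You are assigning a role from what one inhibitor removes, which misleads when it also alters something else feeding the measurement. In HGT-1 cells, 500 μM TPPO alone raises the signal about as much as 3 mM caffeine, possibly through other channels, and the doubled combined response hides TRPM5's role. That is why knockdown normally comes first.

Such interference needs an action independent of TRPM5, which would persist in cells lacking it. Your dose does nothing in those cells, with or without caffeine, so a reduction in the parent line can be assigned to the channel. Run it as written, comparing combination minus TPPO with caffeine minus vehicle.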